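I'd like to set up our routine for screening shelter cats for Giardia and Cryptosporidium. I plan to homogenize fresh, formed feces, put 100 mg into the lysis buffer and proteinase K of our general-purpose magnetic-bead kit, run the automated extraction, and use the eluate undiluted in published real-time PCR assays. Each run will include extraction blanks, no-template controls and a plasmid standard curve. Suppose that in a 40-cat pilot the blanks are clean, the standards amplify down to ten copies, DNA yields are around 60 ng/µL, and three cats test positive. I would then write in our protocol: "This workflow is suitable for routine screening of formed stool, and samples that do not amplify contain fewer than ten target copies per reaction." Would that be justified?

Your clean blanks and no-template controls would make contamination an unlikely source of the three positives, and the standards would show that the assays can detect ten copies of clean plasmid. Your sentence, though, is about negative stool samples, so it matters how those differ from the standards.

The plasmid is already free DNA when it enters the reaction. In formed stool, Giardia is mostly in cysts and Cryptosporidium is in oocysts, both with tough walls that lysis buffer and proteinase K alone can leave largely intact. Your workflow has no bead beating or freeze–thaw step to open them, and unopened parasites are discarded with the debris. A yield of 60 ng/µL doesn't answer this, because nearly all of that DNA will come from bacteria and the cat. Nor do three positives, since heavy shedders could release enough DNA even with poor lysis while lighter infections go undetected. You wouldn't know whether you had found three of three infections or three of ten.

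You could argue that "per reaction" sidesteps lysis, since it refers only to DNA that reaches the tube. But the plasmid is also amplified without fecal material, whereas your undiluted eluate may carry bile salts and complex polysaccharides that a general-purpose kit doesn't fully remove. An inhibited reaction could contain far more than ten copies and stay flat. Blanks contain no stool and cannot reveal this, and amplification in three cats says little about inhibition in the other 37. Even the narrow claim is therefore unsupported, and readers would probably take it to mean that the cat is shedding little or nothing.

So no, the pilot would not justify that wording. I would add a wall-disruption step, such as bead beating, and establish the detection limit by taking negative feline stool spiked with known numbers of intact cysts and oocysts through the whole workflow. I would also include an internal amplification control in every sample, repeating inhibited ones after dilution or cleanup. You could then report negatives as "not detected," with a measured limit in organisms per gram of stool.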